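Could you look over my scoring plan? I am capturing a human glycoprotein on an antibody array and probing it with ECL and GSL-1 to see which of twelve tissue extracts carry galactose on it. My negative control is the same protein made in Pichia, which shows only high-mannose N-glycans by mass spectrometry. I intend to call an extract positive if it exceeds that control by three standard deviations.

Your control is a high-mannose yeast product. Such material can bind ECL, GSL-1 and EEL, and with the first two can outshine galactosylated protein, so your cutoff could hide real positives. Evidence is thin and labs differ, so compare it with buffer-only spots at several dilutions.

Make your negatives by digesting the extracts, using β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Verify removal and equal capture. Set each cutoff at the mean plus three standard deviations of replicate digested wells. Positives must exceed it and lose signal relative to a mock digest.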